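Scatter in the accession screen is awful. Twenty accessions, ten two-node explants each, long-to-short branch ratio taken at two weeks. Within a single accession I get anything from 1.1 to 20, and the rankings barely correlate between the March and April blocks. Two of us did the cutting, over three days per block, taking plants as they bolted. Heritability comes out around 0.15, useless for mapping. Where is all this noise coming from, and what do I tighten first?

Much of the scatter probably comes from the ratio itself. With a 40 mm leader, a short branch of 2 versus 4 mm changes it from 20 to 10. Before cutting anything else, recalculate as longest divided by total length, analyse each branch separately too, and score explants with no growth as their own category. If the values form two clusters, use the proportion with both buds active.

Next I'd suspect starting stage. Taking plants as they bolt can confound accession with cutting day, and a small head start often decides which bud wins. Stagger sowings by flowering time, cut at a fixed bolt height, and accept only similar buds under about 2 mm, recording their starting lengths.

Handling comes third. Use a cutting guide for stem lengths, split every accession across both people and all days, and randomise tube positions.

To see which matters, fit accession, block, accession by block, cutter and day within block in a mixed model. Cutter or day effects suggest handling or staging, while a large interaction suggests donor conditions differed between months.

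Then try five contrasting accessions with 20 explants each in two blocks. If rankings still wander, try bud activation time instead. Check whether 0.15 describes single explants, since heritability of accession means can be much higher. Twenty accessions is too few for association mapping anyway, so use them to choose reliably different parents for a cross.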